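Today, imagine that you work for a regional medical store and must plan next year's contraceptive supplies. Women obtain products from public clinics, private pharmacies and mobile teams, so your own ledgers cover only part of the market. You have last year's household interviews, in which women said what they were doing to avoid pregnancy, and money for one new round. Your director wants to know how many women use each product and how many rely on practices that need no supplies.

Spend that money on an interview that names every method to every woman. You may think that anyone with an implant will tell you unasked. Yet in some places, reports of implants and injectables double when you name them, and those are products you have to buy. We do not know why. Perhaps an old implant slips the mind, or a secret user needs time to trust you.

First, fix your categories. We will call withdrawal and periodic abstinence traditional, and the rest modern. Choose one reference period, say the past month.

Second, ask the open question and save the answer. Then describe and ask about each remaining method, even if she has denied using anything or already named something. Save those answers separately.

Third, work out four weighted shares, before and after prompting. They are modern only, M; traditional only, T; both, C; and neither.

Fourth, declare which counting rule your prediction uses, and show both. Your modern gain is always ΔM + ΔC. Keep only each woman's most effective method, and your traditional gain is ΔT. Expect the modern gain to beat it. Count every method, and the traditional gain becomes ΔT + ΔC. Now either can lead. Say that you mean percentage points, because proportional growth under this second rule generally favors traditional methods, which start lower.

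Fifth, check your arithmetic. Nonuse must fall by ΔM + ΔC + ΔT. Cross-tabulate the earlier and later categories to see who is a newly identified user and who has added a method.

Finally, test all this before you order anything. Researchers have had mixed results, and neighboring districts can differ widely, so pilot locally and inspect each method at each site. A prompted yes can also be wrong. Wherever implants or injectables jump, compare your interviewers and ask for insertion or injection dates.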